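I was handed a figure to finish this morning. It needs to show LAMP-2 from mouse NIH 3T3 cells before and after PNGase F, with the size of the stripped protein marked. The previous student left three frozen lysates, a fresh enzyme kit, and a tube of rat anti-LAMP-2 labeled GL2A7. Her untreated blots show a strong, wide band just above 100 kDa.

Her blots tell me that the antibody binds the glycosylated protein, but my figure needs it to bind after digestion too. GL2A7 reportedly fails at exactly that point. If I simply follow her protocol, I should anticipate nothing in the enzyme lane, and I could waste days blaming the transfer.

So my first job is to find an antibody validated against deglycosylated mouse LAMP-2. The cytoplasmic tail has no sugars, which makes it a sensible target, though I must match the isoform to these cells.

I will split each lysate, heat and incubate the halves identically, and add enzyme to only one. At 0.11 kDa per residue, a mature chain of roughly 390 residues comes to about 43 kDa, and O-glycans may add some. I will also check that LAMP-1 shifts, using C54H11.

Reports on GL2A7 conflict, so I will test it on a duplicate membrane. If only its digested lane is empty while the new antibody finds the product, I can call that lost recognition. If its mock lane is empty too, I need to examine my handling. I will mark a size only where I see a band.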